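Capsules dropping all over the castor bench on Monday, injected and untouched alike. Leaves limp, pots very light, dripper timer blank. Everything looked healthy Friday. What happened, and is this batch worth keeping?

The irrigation almost certainly failed over the weekend, and the plants shed their capsules from drought. The blank timer, light pots and limp leaves all fit, and losing untouched capsules too clears your injections. The plants are probably worth keeping, but I wouldn't rely on this round for quantitative data.

Water by hand now. Very dry compost lets water run down the sides, so soak the pots in trays for 30 to 60 minutes, then drain them. Shade the plants for a day or two and hold off feeding until they recover. Check the timer's battery, plug and breaker, re-enter the programme in case it was lost, and watch a full cycle to confirm that every dripper runs.

Leaves should firm up within a day or two, although older leaves and more capsules may fall over the next week. Keep any plant with firm stems and live growing tips. Castor usually branches and flowers again, likely giving you new racemes in a month or two, which is sooner than starting from seed. Discard plants that stay wilted in moist compost after three or four days, and sow replacements now if several look doubtful.

Capsules that hang on are still compromised, because drought alters seed filling, oil content and gene expression. Tag them as stressed and use them for practice or a yes-or-no reporter check. If any were due for harvest about now, freeze the seeds today along with controls from the same plants, and treat the results as preliminary. Collect fallen capsules with gloves and put them in your designated waste, since the seeds can contain ricin and some carry Agrobacterium. Then cut off the spent racemes to encourage regrowth, and repeat the injections on capsules set after recovery.

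Before next weekend, fit a fresh battery or replacement timer and arrange either a moisture alarm or a quick visit from someone who can lift a few pots.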